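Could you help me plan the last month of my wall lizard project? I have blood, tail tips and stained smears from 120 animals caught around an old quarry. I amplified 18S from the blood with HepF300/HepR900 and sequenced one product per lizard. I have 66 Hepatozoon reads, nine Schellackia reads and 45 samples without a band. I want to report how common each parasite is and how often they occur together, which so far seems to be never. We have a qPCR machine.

Your screen could produce that "never" even if all nine Schellackia lizards carried Hepatozoon. Despite their intended target, these primers preferentially copy Schellackia when both are present, and the trace can show no hint of the other parasite. Plan the month around that.

In week one, score the nine as Schellackia positive with Hepatozoon status unknown, and retest them with the hemogregarine-specific HEMO primers. Use the blood, because tail tips can lose roughly a third of the detections. Search the smears as well. Finding gamonts establishes hemogregarine infection, whereas only a negative independent molecular test justifies "not detected."

In week two, set up melt-curve qPCR. Adjust the DNA to 10 ng/µl, run plasmid standards spanning 5 to 500,000 copies, and stop accepting signals at the cycle where replicates begin to diverge by more than one cycle. Then screen all 120 lizards. This may change prevalence most, because conventional PCR misses light infections and you have 45 blanks.

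In week three, inspect the curves. A mixed infection may add a peak a degree or two above the Hepatozoon peak, but locate both with your own controls and confirm by sequencing. Omit mixed samples from intensity calculations, as their fluorescence comes from two products. Also run known template mixtures through your original PCR. Evidence for the masking is limited and its strength is unmeasured, which matters for your co-infection question.

In week four, cross-tabulate smears, PCRs and qPCR for each parasite, accepting every verified positive. Give detected prevalence as positives over total, up to positives plus unresolved animals over total. Today that is 66/120 to 75/120 for Hepatozoon, or 55–62.5%. Present co-infections as a minimum, because the qPCR may favor Hepatozoon and none of these tests catches every Schellackia infection.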